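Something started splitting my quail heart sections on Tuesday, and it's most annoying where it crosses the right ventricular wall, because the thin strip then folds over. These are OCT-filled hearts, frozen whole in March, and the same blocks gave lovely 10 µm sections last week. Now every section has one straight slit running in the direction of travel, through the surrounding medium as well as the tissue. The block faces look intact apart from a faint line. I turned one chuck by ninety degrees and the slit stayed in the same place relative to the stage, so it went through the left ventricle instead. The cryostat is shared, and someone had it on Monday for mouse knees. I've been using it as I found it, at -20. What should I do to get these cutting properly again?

You almost certainly have a nick in the blade, probably from Monday's mouse knees. A slit that stays put when you rotate the block comes from the machine, and the faint line on the face points to the cutting edge. Your hearts should be fine.

Lock the handwheel and fit a new disposable blade, or slide a reusable knife along to an unused stretch. While the blade is out, brush away any bone chips, wipe the holder and anti-roll plate with absolute ethanol, and let them dry. Give the new blade ten minutes or so to cool, then trim at 10 µm until the line disappears. Stay at -20, since that worked last week.

Try a blank OCT block first to save tissue. If it still splits, lift the anti-roll plate and guide a section with a cold brush. A clean section then means the plate is chipped or dirty, so clean it, turn it to a fresh edge or replace it. If the slit persists without the plate, look for stuck debris or a burr on the holder at that spot.

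The right wall should stop folding once it is in one piece. It's worth keeping your own box of blades and fitting one at the start of each session.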